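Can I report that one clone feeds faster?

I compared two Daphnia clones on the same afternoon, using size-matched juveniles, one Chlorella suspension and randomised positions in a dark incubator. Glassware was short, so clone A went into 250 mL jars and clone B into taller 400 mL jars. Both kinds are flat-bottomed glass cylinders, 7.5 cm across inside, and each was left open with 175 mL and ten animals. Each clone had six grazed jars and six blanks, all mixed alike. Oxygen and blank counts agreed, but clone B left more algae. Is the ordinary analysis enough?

Best answer: Your final counts reflect algal growth minus whatever the animals removed while swimming through the suspension. A container can alter that removal when it changes the shape of the water. With greater water depth relative to diameter, Daphnia tend to rest more, swim more slowly and clear less, even though oxygen and blanks look the same. That would matter if clone B's jars had been narrower or filled deeper.

However, both of your jar types are 7.5 cm across and held 175 mL. Every animal therefore had water about 4.0 cm deep, with a depth-to-diameter ratio of about 0.53. The extra height is just glass above the waterline.

Go ahead with the ordinary analysis. For each grazed jar, calculate clearance as V × ln(Cc/Cg)/(Nt), with V = 175 mL, N = 10, t the duration, Cc the mean final density in the matching blanks, and Cg that jar's final density. Compare the clones with a two-sample test, treating jars as replicates, and report the difference with its confidence interval.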